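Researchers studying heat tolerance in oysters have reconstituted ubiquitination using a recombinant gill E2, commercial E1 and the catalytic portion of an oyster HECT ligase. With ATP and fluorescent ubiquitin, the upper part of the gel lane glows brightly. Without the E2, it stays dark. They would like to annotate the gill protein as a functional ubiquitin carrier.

As rough bookkeeping, write the fluorescence as B + P + T. Here B is background, P is conjugation promoted by the E2's presence, and T is conjugation requiring its cysteine.

Omission leaves B, so the observed difference is P + T. That can be large even when T is zero. Evidence for P is scant and comes from another HECT ligase, so its size here needs measuring.

An equally concentrated, folded but unchargeable cysteine-to-alanine mutant gives B + P. Thus wild type minus mutant reveals T, and mutant minus omission reveals P. Run all three together. The routes need not really add, so a bright mutant lane makes the test inconclusive.

Carrying ubiquitin also predicts an intermediate. Mix E2 with only E1, ubiquitin and magnesium-ATP, and seek a reduction-sensitive shift of one ubiquitin on a nonreducing gel. Annotate transfer when this appears and the mutant lane stays dark.

For a Ubc13 relative, test charging partner-free, compare ligase reactions with and without its variant partner, and count monoubiquitination and free chains before concluding that T is zero.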